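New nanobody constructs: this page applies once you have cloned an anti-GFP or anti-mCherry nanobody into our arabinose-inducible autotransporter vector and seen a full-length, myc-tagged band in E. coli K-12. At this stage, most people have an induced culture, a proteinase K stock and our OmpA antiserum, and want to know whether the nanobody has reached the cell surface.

1. Halve the culture. Give one half buffer and the other 100 µg/ml proteinase K for 30 minutes at 37 °C, then add PMSF so that digestion stops before lysis.
2. Blot both for myc, OmpA and, above all, SurA. Nanobody fusions can make their host leaky, and soluble periplasmic SurA may drop by almost half while OmpA barely moves. A halved fusion band can therefore be entirely internal. Empty-vector cells will miss this damage.
3. Calculate treated/mock for the fusion (F) and SurA (S) separately for every construct, because leakage varies between them.
4. Accept exposure only when F lies below S by more than replicate variation. Otherwise, record "not demonstrated". Treat 1 − F/S as a rough guide, since its assumption of equal internal loss is untested.
5. If SurA survives poorly, avoid quoting percentages. Try less arabinose or digest on ice for 60 minutes to limit leakage.
6. Immunostain unpermeabilized cells beside displayed and periplasmic controls for independent confirmation. A buried tag can give a false negative.
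7. Check by phase contrast, because elongated cells reveal stress that growth curves can hide.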